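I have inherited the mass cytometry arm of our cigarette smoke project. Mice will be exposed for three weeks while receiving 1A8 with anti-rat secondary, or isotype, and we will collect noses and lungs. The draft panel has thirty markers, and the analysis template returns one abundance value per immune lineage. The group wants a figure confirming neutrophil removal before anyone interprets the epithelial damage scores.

One value per lineage worries me. The nose holds both Siglec-F+ and Siglec-F− neutrophils, and prolonged treatment can remove the former more reliably. Merging clusters would hide that just as a broad flow gate would. If, hypothetically, a quarter were positive and all disappeared while the rest stayed, I would report a feeble 25% depletion and miss the loss of an entire subset.

Here is what I need to do.

1. I will schedule treated and smoke-exposed isotype mice for days 7, 14 and 21, include naive animals, and keep noses and lungs apart.
2. Shortly before euthanasia, I will inject intravenous anti-CD45 with a label this instrument can detect. That matters especially in lung, where many neutrophils are inside vessels.
3. I will count each digest so that I can convert frequencies into cells per tissue.
4. Surface staining comes first, followed by fixation, permeabilisation and intracellular Ly6G, because the injected antibody blocks surface detection.
5. I will take live, single, intravenous-label-negative CD11b+ Ly6G+ leukocytes and separate them by Siglec-F using a metal-minus-one control. Eosinophils are Siglec-F+ Ly6G−. The template must not exclude cells on Siglec-F or CD11c alone.
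6. In controls, I will check that the positive subset has more CXCR2, CD11c and CD49d, and less CD62L.
7. For every subset, tissue and day, I will plot counts and percentages beside totals, then calculate 100 × (1 − mean treated count / mean matched control count) with a confidence interval. Each subset passes or fails separately.

That last step determines what the damage scores mean. Unchanged damage cannot clear a subset that survived, and reduced damage would implicate the lost subset without proving sole responsibility. Uneven depletion is sparsely documented and varies between labs, so I must measure its direction and size under smoke exposure.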